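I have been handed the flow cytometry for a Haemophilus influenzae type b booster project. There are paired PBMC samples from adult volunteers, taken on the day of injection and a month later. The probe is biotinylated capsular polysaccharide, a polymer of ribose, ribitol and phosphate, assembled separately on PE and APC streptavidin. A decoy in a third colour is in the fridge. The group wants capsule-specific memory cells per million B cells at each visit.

My default is to dump non-B cells, exclude decoy binders and count double-positives, and its weakness is that any B cell gripping the sugar through another receptor passes too. That matters for sialylated capsules such as those of group B Streptococcus, where Siglecs appear to supply the extra grip. With those I would apply anti-Siglec-9 first.

Does it matter here? This polymer consists of ribose, ribitol and phosphate. It has no sialic acid for a Siglec to recognise, so I will keep the default and order no extra blocker.

I still need to titrate the probes on spare cells and spin out aggregates before use. I will stain with viability dye and Fc block, follow with surface markers, and finish with the multimers and decoy. A tube without multimers will help me place the gates. Then I will count live, dump-negative, decoy-negative memory B cells carrying both PE and APC, divide by total B cells and multiply by a million. Each volunteer's two visits will go in the same run.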